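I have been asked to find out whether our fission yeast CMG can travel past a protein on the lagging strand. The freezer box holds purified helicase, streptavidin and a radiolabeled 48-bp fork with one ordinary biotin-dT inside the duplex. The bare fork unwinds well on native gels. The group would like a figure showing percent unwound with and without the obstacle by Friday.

The natural first attempt is to coat the fork with streptavidin and then add enzyme. But yield depends on loading as well as movement, and a protein already sitting on so short a fork can cost about half the product, probably by crowding CMG as it binds. I would mistake that for stalling.

So the helicase goes on first. I'll give 5 nM bare fork two hours at 37°C with 50 nM CMG and 0.1 mM ATPγS, provided our enzyme tolerates that temperature. Next comes a saturating dose of roadblock, then 2.5 mM ATP with excess free biotin for 10 minutes at 30°C.

I'll also order traptavidin. Streptavidin slips off this attachment in duplex DNA despite holding on single strands, which could look like eviction by CMG. A biotin challenge of the duplex without enzyme, at assay time and temperature, will test retention.

Our helicase may behave differently from others, so I'll run both orders beside an obstacle-free reaction. If only the precoated fork loses yield, I'll blame loading.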